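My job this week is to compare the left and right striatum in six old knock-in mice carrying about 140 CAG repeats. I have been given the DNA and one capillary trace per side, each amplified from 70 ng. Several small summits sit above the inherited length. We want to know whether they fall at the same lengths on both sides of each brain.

Before comparing sides, I need to know how well one side agrees with itself. Even with roughly 10,000 genomes, expanded peaks can wander and change height between PCRs, possibly because few templates actually amplify. Two traces could therefore differ with no biology behind it. I'll start with five separate PCRs per side for every mouse, normalize by area, and match peaks across reactions. For each peak, I'll record mean position and height, their standard deviations, and how often it appears. Only recurring peaks get compared, and any difference must be judged against that scatter.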